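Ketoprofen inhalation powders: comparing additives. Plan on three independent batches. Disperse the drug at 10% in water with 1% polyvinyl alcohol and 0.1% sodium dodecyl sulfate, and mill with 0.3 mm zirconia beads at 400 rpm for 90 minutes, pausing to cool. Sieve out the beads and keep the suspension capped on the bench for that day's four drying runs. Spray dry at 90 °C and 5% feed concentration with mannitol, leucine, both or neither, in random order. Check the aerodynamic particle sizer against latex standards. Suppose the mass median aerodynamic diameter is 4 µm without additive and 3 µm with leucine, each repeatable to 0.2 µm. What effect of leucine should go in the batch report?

Spray drying turns each droplet into a composite particle containing many drug crystals. Its aerodynamic diameter depends mainly on droplet size, solids concentration, particle density and how readily the powder disperses. Leucine accumulates at the drying surface, reducing cohesion and often giving wrinkled, less dense particles.

Could the crystals coarsen while waiting on the bench? Polyvinyl alcohol and dodecyl sulfate provide steric and electrostatic protection against aggregation, and ketoprofen's low water solubility slows ripening, so little change is expected within a day. Modest growth would also barely alter the mass of solid in each droplet. All four runs share one suspension and their order is random, so holding time is very unlikely to favour leucine consistently across three batches.

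The 1 µm difference is five times the stated repeatability and can be attributed to the additive. For the batch report: leucine reduced the mass median aerodynamic diameter from 4 µm to 3 µm, a decrease of about 25% relative to additive-free powder, with each value repeatable to 0.2 µm.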